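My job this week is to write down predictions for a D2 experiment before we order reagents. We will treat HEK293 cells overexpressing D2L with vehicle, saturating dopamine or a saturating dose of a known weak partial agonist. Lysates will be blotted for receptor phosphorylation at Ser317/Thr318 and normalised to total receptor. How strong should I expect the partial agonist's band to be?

Ordinarily I would predict a small response from a weak agonist, a habit that can fail in GαoA BRET with overexpressed D2, where such drugs can rival dopamine's maximum. For that assay I would check with aripiprazole first, given that results vary from lab to lab.

But we are blotting Ser317/Thr318 phosphorylation, and weak agonists give little or no signal there. The ordinary reasoning holds. I will predict a faint or absent band, well below dopamine's, and quantify it against total receptor as planned.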